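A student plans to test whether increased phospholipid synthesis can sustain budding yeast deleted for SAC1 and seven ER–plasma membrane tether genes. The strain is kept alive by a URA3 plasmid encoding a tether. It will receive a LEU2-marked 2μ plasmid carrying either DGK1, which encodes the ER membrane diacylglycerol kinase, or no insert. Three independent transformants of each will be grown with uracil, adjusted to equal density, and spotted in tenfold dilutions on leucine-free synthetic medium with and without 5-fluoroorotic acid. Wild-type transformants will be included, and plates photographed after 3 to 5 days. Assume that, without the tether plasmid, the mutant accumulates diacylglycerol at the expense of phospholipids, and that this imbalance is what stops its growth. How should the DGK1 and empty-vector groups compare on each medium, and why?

I start with what each plate selects. Leucine-free medium keeps the LEU2 plasmid, while 5-fluoroorotic acid permits growth only of cells that have lost the URA3 tether plasmid. Dgk1 converts diacylglycerol to phosphatidic acid, which feeds phospholipid synthesis through CDP-diacylglycerol, so extra enzyme directly opposes the stated defect.

Could an overexpressed membrane protein instead expand the ER and restore contacts by chance? That would require enough close, functional contact to replace the missing tether, and extra membrane alone is unlikely to supply it. Dgk1-driven expansion also arises largely from its phosphatidic acid production, so it is hardly independent of lipid synthesis. A catalytically inactive version could sharpen the mechanism, but the prediction stands. I also wonder about excess phosphatidic acid being toxic, though a 2μ plasmid should cause modest slowing at most, which the wild type will reveal.

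I expect both mutant groups to grow similarly without 5-fluoroorotic acid, because they retain the tether. With it, DGK1 transformants should grow across several dilutions, probably less vigorously than wild type, while empty-vector transformants should show nothing beyond rare escapers. Wild type should grow on both media with either plasmid. That pattern would support rescue by redirecting diacylglycerol into phospholipids.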